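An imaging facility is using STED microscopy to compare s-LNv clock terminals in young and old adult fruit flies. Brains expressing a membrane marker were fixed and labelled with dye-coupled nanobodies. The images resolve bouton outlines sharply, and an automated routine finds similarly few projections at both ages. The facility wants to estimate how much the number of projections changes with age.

Follow one terminal from fly to image. It begins with L filopodia. A fraction r survives preparation, and the microscope detects a fraction d of the survivors. The expected count is

C = d × r × L.

STED can improve d, but it cannot alter r. Living s-LNv boutons have abundant filopodia that vanish on fixation even though the arbor looks intact, so C stays low with perfect optics. At equal detection, the age ratio becomes

C(old)/C(young) = [r(old)/r(young)] × [L(old)/L(young)].

Nothing guarantees that the survival terms cancel, and as they approach zero the ratio becomes uninformative.

The solution is to remove the step that introduces r. Image the fluorescent protein directly in freshly dissected, unfixed brains in saline, using fast, gentle confocal stacks. Work within a provisional 15 minutes per brain, alternate ages at one circadian time, and treat brains as replicates. Because membrane reporters and temperature may change L itself, match construct, copy number and temperature.

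Before returning to fixed STED samples, count identical terminals before and after fixation with the same optics, obtaining r = fixed count/live count for each age.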